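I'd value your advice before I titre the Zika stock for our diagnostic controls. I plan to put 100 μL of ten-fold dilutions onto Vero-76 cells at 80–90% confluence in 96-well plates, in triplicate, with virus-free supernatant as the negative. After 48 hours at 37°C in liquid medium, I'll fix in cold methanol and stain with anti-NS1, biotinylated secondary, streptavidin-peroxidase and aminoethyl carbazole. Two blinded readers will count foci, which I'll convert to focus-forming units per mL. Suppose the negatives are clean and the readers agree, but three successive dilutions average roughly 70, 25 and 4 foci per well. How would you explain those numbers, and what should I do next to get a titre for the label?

Ten-fold steps should give ten-fold drops, but yours fall only about threefold and sixfold. Scaled to the first dilution, the counts are 70, 250 and 400, so the apparent titre varies almost sixfold. Clean negatives and agreement between readers argue against background or scoring error.

Could foci be merging? Zika completes a round of replication within roughly a day, and you have 48 hours with nothing restraining spread. A few hundred expanding foci in such a small well could easily run together into 70 countable patches. That fits the shortfall being worst in the most crowded wells. Released virus can also seed satellite foci, so even the sparse wells are unreliable, and four per well is only about twelve foci in total.

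Merging is the likeliest explanation, and I wouldn't label the stock from this plate. Repeat with a methylcellulose overlay after adsorption, fixing earlier if foci still touch, and use two- or threefold steps around this range. Where discrete counts scale with dilution, calculate FFU/mL as mean count × dilution factor ÷ 0.1 mL.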